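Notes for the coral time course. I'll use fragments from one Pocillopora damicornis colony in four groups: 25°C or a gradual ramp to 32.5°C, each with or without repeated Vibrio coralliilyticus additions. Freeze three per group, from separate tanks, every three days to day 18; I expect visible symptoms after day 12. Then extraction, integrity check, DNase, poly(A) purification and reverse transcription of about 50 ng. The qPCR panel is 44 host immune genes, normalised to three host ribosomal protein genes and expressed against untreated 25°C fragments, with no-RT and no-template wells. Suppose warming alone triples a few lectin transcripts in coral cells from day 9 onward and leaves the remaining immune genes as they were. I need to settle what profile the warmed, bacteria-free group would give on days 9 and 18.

I'm measuring each immune transcript relative to host ribosomal protein transcripts, then comparing that ratio with the 25°C controls. My poly(A) RNA will include algal messages, so if warming drives out symbionts by day 18, the same 50 ng will contain more coral RNA. That raises host targets and host references together, however, and cancels on normalisation.

Could general collapse look like immune regulation? Fewer living cells or poorer RNA recovery would also affect targets and references together. Severe degradation could affect them unequally, especially after poly(A) selection, but my integrity check should reveal that. The no-RT and no-template wells cover genomic DNA and reagent contamination. Day 9 also precedes the expected symptoms, so collapse is an unlikely explanation there.

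Heat could lower the ribosomal protein transcripts themselves, particularly late on. To create a false threefold rise, their combined level would have to fall by about two-thirds, and that would lift nearly the whole panel. A smaller drift is more plausible and would show as a modest shared offset among the unchanged genes. It could not single out a few lectins, and I have about forty other genes against which to see it.

I therefore expect the warmed group without added bacteria to show those few lectins at about threefold the control level, or roughly +1.6 on a log2 scale and a ΔΔCt of −1.6, on both days 9 and 18. The remaining immune genes should stay near onefold. Day 18 may be noisier, but bleaching alone should not change that profile.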